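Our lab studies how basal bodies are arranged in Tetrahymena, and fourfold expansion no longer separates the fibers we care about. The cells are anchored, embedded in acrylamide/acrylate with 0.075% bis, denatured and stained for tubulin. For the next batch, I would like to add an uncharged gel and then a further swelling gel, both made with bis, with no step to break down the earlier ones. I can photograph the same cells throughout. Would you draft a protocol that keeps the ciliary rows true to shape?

Your three networks need to thread through one another with as few chemical connections as possible. Casting them back to back works against that. Each bis gel retains dangling vinyl groups, which become attachment points during the following polymerization. Attached networks should rearrange less freely, so the rows could enlarge too little or unevenly. The groups cannot be rinsed away, but radicals can exhaust them before fresh monomer arrives.

1. Photograph the cells, then embed, denature and swell them as you do now, postponing the stain.
2. Prepare a monomer-free bath of 0.2% ammonium persulfate plus 0.2% TEMED in pure water. Keep the gel gently moving in it at 37 °C for 2.5 hours.
3. Rinse in water for half an hour at 37 °C, then half an hour at room temperature, to prevent carried-over initiator from causing early gelation.
4. Stain for tubulin and bring the gel back to full size in water.
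5. Infiltrate and set the uncharged gel. It stops the salty final mixture from contracting the sample to around half its width.
6. Put the composite through a fresh bath and both rinses under the same conditions. Skipping this would leave the uncharged gel's own attachment points available. Verify that the tubulin signal is still usable.
7. Introduce the last swelling mixture, let it polymerize and transfer it to water.

Your overall factor is the enlargement retained when the last gel sets, multiplied by the swelling that follows. Measure both from your photographs. A drop during the monomer soak implicates the uncharged gel, whereas weak final swelling suggests connected networks, surplus cross-linker or bad acrylate.

I cannot promise how large the improvement will be in ciliates, and some intact-gel recipes expand well without these baths. Cut a gel in two, omit them for one half, and compare magnification, distortion after registration and fiber continuity.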